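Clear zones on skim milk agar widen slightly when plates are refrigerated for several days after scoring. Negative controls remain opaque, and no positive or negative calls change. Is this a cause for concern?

No, this is expected. Secreted proteases keep diffusing and slowly digesting casein at 4 °C, even when growth has largely stopped. With opaque negative controls and unchanged calls, your results stand.

Keep scoring at a fixed incubation time. If you compare zone sizes, measure or photograph the plates before they go into the fridge.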